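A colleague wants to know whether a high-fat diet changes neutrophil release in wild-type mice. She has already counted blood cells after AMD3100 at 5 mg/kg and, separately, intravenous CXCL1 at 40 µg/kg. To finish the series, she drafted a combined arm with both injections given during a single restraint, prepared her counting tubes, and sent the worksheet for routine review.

The single restraint needs changing. Doses that are harmless separately can be swiftly lethal together, and her lean controls would also be at risk. She should deliver AMD3100 and return 20 minutes later with CXCL1, which mice have tolerated.

Reports are scant and labs disagree, so she should confirm this timing in a few continuously monitored animals from each diet, with humane endpoints in place.

Her control tubes should accommodate counts around 10 to 14 times baseline. The pair acts about additively, reaching no more than roughly twice a single drug's response.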